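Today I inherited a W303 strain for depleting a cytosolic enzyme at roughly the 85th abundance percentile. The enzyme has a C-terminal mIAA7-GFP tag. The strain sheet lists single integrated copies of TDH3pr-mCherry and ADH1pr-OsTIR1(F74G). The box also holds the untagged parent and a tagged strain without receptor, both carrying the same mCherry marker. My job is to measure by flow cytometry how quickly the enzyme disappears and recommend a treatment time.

Seeing TDH3 on a degron strain sheet makes me check what it drives. When that very strong promoter drives the receptor, it can increase loss before treatment and leave more target afterwards. Here it drives only mCherry. The receptor is a single copy under ADH1, the moderate level I would have chosen, so I have nothing to rebuild and can run the ordinary time course.

1. I will grow all three strains to exponential phase in the same medium and use identical cytometer settings throughout. The enzyme is cytosolic, so its degron is accessible.

2. I will measure green fluorescence in the untagged parent to obtain the background, B, and in the tagged strain without receptor to obtain N. Both contain mCherry, so any spillover from it is included in the controls.

3. I will read the experimental strain just before treatment to obtain F(0). Basal loss is 1 − (F(0) − B)/(N − B). With mIAA7, I expect untreated levels to be fairly close to normal.

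4. I will split the culture and add 0.5 µM adamantyl-auxin to one half and the same volume of solvent to the other. Further readings follow at 15, 30, 60, 90 and 120 minutes.

5. For each reading, I will calculate the fraction remaining as (F(t) − B)/(F(0) − B). I will report this separately from basal loss, because it says nothing about protein lost before the experiment began.

6. I will judge the curve against the enzyme's abundance. Proteins in this range can drop by about 90% in half an hour and over 95% in an hour. Those figures rest on few targets, so my own curve takes precedence, though a plateau above 10% would need troubleshooting.

7. I will repeat with independent cultures and recommend the earliest time that reliably gives the depletion we need. For now, I am pencilling in 60 minutes with the strain as supplied.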